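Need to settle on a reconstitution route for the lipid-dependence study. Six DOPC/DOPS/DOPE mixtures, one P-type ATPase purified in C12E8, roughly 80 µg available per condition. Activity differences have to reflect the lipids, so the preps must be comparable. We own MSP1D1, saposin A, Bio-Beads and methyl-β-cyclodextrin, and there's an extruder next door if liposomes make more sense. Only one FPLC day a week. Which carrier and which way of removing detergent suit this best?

I'd use liposomes and remove the C12E8 with Bio-Beads. This is well established for P-type ATPases, lets you make all six in parallel without the FPLC, and gives a bilayer with no scaffold to perturb lipid packing. Beads take up C12E8 efficiently, whereas residual cyclodextrin could extract lipid.

1. Dry each mixture from chloroform, hydrate at 4 to 5 mg/ml and extrude through 100 nm. Keep DOPE at or below about 50 mol%, since richer mixtures may not form stable vesicles.
2. Solubilise with about 2 mg C12E8 per mg lipid, checking that every mixture clears. Full solubilisation gives all six the same starting point.
3. Add 25 µg ATPase per 1 mg lipid and leave it for 10 to 15 minutes. That allows three independent reconstitutions per condition.
4. Add about 40 mg washed, damp beads per mg detergent, in three portions over three hours at room temperature. Use 4 °C overnight if the enzyme is fragile.
5. Float the vesicles on a small sucrose step gradient to remove unincorporated protein, then quantify the ATPase by gel densitometry and the lipid by phosphate assay.

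The main catch is that orientation and leakiness can vary with lipid and masquerade as activity differences. Measure the fraction with its ATP site facing out by protease accessibility, and normalise to that. Assay with suitable ionophores if it pumps ions, so gradients don't stall it, and subtract the inhibitor-insensitive background. Pilot your most PE-rich and PS-rich mixtures first, and check their final composition by TLC. Bear in mind that PS binds calcium and magnesium, which can shift their free concentrations.

If orientation proves too variable, switch to saposin A with Bio-Beads. It exposes both faces and adapts to the protein's size, but retains little lipid and needs SEC. MSP1D1 is better for a defined particle in binding studies, though it leaves few lipids around the pump, so I'd get MSP1E3D1 for that. If you do make MSP1D1 discs with cyclodextrin, add one mole per mole of detergent to the prewarmed mixture, hold at 30 °C for 10 to 15 minutes, then chill. Cooler assembly gives fewer, less uniform discs even though DOPC and DOPS stay fluid, probably because lipid exchange lags behind detergent capture. DOPE mixtures may differ, so try them as empty discs first, and check that your ATPase tolerates the warming.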